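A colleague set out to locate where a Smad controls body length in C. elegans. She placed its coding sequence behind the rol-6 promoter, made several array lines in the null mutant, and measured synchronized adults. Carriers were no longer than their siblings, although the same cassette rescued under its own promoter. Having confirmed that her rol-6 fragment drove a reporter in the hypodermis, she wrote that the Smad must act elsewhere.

Her conclusion is premature. The collagen promoters rol-6 and dpy-7 may fail to rescue a Smad mutant even when their hypodermal activity is proven, so the reporter cannot validate this negative. She should repeat the experiment with elt-3, expecting partial rescue. She should also express the Smad from the pharyngeal promoters myo-2 and marg-1, both with and without her existing construct. Greater length gain from the full mixture would point to a hypodermal contribution. Reports on these drivers conflict, so she should verify the ranking using one cassette and allele.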